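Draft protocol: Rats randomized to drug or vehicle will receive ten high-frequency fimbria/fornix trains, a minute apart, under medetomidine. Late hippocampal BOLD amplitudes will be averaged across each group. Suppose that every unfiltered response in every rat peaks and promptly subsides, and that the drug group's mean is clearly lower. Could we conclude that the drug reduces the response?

Comments: Whole-group averages can mislead when one stimulus leaves subjects in two different conditions, since unequal mixtures then pass for a treatment effect. With this stimulation, about half of sessions ordinarily have a prolonged first hippocampal response, probably from afterdischarges, and larger late responses. Those sessions need separate comparison.

That problem requires both patterns to be present. In your supposed outcome, every response is brief, including the first, so all sessions belong to one class. The ordinary comparison stands, and supports a reduced BOLD response under these conditions.

1. Express each response as percentage change from the preceding 12 seconds.
2. Average trains five to ten within each rat.
3. Compare drug with vehicle using all rats, and report the difference with its confidence interval.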